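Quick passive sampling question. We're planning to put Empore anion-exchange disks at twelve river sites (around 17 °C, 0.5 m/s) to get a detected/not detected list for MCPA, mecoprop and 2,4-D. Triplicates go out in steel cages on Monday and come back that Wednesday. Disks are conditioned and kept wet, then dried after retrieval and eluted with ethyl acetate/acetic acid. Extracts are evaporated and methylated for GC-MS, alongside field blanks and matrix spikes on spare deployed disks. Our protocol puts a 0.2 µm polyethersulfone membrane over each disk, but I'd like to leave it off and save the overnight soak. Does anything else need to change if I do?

The membrane slows uptake, damps the influence of flow and shields the disk from fouling. Without it, the disks will sample faster, and the amount collected will depend more on local turbulence. That would matter for calculating concentrations, but your list needs no sampling rate.

If a bare disk comes back positive, what besides herbicide in the river could explain it? Contamination during handling or processing would show in the field blanks. Silt stuck to the face could carry some residue, but these acids are ionised at river pH and stay mostly dissolved, and any on the silt would still have come from that site. More natural organic matter will reach the disk and may raise the GC-MS background, but it is unlikely to match both the retention time and the ion ratios of the methyl esters.

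If a disk shows nothing, the question is whether leaving it uncovered hid something. Biofilm has little time to develop in two days at 17 °C, and the cages guard against debris at that moderate current. Humic material and inorganic anions compete for exchange sites, so uptake could begin to level off sooner, but over so short an exposure that is unlikely to outweigh the gain from removing the diffusion barrier. A dirtier extract could impair elution or methylation, and your spikes on deployed disks already test exactly that. A pulse of herbicide arriving on Thursday would be missed with either arrangement. Indeed, the membrane's slower uptake would make a false negative more likely over a Monday to Wednesday deployment.

Leave the membrane off and skip its soak. Nothing else needs to change for a detected/not detected survey of this length.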